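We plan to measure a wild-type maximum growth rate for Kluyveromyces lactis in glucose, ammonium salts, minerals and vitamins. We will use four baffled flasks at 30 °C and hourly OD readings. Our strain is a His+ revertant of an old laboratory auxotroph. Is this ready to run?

Your reference is a stock with a history of mutation, and such histories can quietly shape a measurement. In worms, the stock ceh-17 mutant's background conceals a sleep defect until it is outcrossed.

Your His+ label establishes only that growth without histidine is possible. If repair was partial, you would underestimate the species' rate. That is just a suspicion for your yeast, but it happens in Pichia X-33. Sold as wild type, it carries defective His4 (C557G) and over 70 other mutations from GS115. It needs histidine for full speed, and Y-11430 is the proper reference.

First sequence your marker, and compare 0, 40 and 80 mg/L histidine in both preculture and culture, at 5 g/L glucose. Run an unmutagenized isolate alongside, and take the wild-type value from that.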